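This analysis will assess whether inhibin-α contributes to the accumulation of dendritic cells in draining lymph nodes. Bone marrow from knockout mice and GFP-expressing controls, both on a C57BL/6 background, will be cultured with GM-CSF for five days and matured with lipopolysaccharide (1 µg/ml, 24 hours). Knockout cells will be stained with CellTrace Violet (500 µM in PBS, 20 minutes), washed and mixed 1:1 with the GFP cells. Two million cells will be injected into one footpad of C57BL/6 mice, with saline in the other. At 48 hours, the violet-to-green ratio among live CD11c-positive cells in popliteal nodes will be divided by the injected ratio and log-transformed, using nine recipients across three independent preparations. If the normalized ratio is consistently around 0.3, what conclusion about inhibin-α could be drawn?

A normalized ratio of 0.3 means that violet cells were recovered about 70% less efficiently than green cells. Attributing this to inhibin-α requires the two populations to be otherwise equivalent, yet only the knockout cells undergo staining.

At the usual concentration of roughly 1 to 5 µM, CellTrace Violet is generally well tolerated and would be unlikely to cause so large a deficit. The stated 500 µM is about a hundred times higher. The dye attaches covalently to protein amines, and protein-free PBS offers nothing to compete for it. Such heavy modification is likely to impair survival and the adhesion, chemokine sensing and motility needed to reach a node. If prepared from the standard 5 mM stock, the staining solution would also contain 10% DMSO. Together, these insults could readily account for a threefold loss or more.

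The planned corrections would not reveal this. Dividing by the injected ratio corrects the starting mixture, but cells that appear viable at injection can subsequently die or fail to migrate. Gating on live cells counts only the surviving arrivals, the saline footpad measures background, and independent preparations reproduce the same staining injury. Immune rejection of the GFP cells is a minor concern over 48 hours in naive recipients, and it would push the ratio upward.

No conclusion about inhibin-α could therefore be drawn. Dye injury is the likeliest explanation for the 0.3 ratio, although it could conceal a real genetic effect. The concentration should first be checked for a transcription error, then titrated at around 1 to 5 µM. The repeat should include stained wild-type cells mixed with GFP controls, which should give a ratio near 1, and ideally a reciprocal dye swap between non-GFP wild-type and knockout cells. A deficit that follows genotype would then support a role for inhibin-α in nodal accumulation.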